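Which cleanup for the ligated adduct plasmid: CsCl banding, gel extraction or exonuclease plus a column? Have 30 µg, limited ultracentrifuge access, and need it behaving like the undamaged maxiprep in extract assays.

I'd use exonuclease plus a column, then supercoil with gyrase to match the maxiprep. This cleanup removes nicked and linear DNA, usually with better recovery than a gel, and needs no ultracentrifuge.

Pilot 1 µg with T5 exonuclease, at about 5 units per µg for 30 minutes at 37°C in the supplier's buffer. Check on an ethidium agarose gel that the nicked band disappears and the closed band survives, since a helix-distorting adduct can invite cutting. Then scale up, stop with EDTA and purify, splitting across columns because many hold only 5 to 10 µg. Wash twice and elute in 10 mM Tris, pH 8. Your yield will depend mostly on how much was fully ligated.

CsCl with ethidium is better if the exonuclease attacks your adduct or the column prep inhibits the extract, and 30 µg is enough to band. Gel extraction is worthwhile mainly for removing closed dimers, but expect losses and keep the DNA away from UV.

Whichever you choose, ligated circles are relaxed and the maxiprep is supercoiled. Don't count on extract topoisomerases to make that irrelevant: in Xenopus egg extract, starting relaxed shortens base excision repair patches. Treat with gyrase and ATP for about three hours at 37°C, phenol-extract and precipitate. Confirm supercoiling beside the maxiprep on an ethidium-free or chloroquine gel. Your adduct and extract may be less sensitive, so compare a mock-treated portion. Relaxing the maxiprep with topoisomerase I also matches them, but only tells you about relaxed DNA.

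The best control is an undamaged plasmid taken through the same ligation, cleanup and gyrase treatment. If that behaves like the maxiprep in extract, your prep is good.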